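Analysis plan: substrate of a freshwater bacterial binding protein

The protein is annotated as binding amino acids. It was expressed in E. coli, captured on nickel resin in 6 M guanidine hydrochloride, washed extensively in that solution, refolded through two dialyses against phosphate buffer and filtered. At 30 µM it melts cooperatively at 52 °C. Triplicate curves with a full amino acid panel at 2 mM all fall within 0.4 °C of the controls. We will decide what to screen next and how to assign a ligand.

A negative melting screen can mislead when a binding protein stays folded during purification and keeps a metabolite from its host. Such preparations need repeated dialysis and a second pass through the same panel. Ours was washed while unfolded, which removes the binding site and lets metabolites drain away, and it was refolded in a defined buffer. We will therefore accept the amino acid result for this preparation and widen the search without further stripping.

1. We will calculate each shift as the mean melting temperature with compound minus the mean of matched buffer controls. Wells without a clear transition will be flagged and repeated.
2. We will screen other classes, including amines, peptides, organic acids and sugars, at 1–2 mM. Protein will remain at 30 µM, and compound stocks will be matched to the assay pH.
3. We will treat reproducible increases of about 2 °C or more as candidates. We will not use their size to rank affinity, because a modest shift can accompany tight binding and a large one can fail to be confirmed.
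4. We will measure each candidate and its close relatives by isothermal titration calorimetry, subtracting dilution heats and fitting KD and stoichiometry.
5. We will determine concentrations carefully and expect one ligand per protein. Given the purification route, a much lower value would point first to inactive protein, and we would review the refolding conditions.
6. We will assign a ligand when calorimetry confirms binding, and report the amino acids as giving no detectable stabilisation under these conditions.

If every class is negative, the protein will remain unassigned. Its ligand may be missing from our collection, and a cooperative melt does not prove that the binding site has refolded correctly. Both limits will be stated in the report.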